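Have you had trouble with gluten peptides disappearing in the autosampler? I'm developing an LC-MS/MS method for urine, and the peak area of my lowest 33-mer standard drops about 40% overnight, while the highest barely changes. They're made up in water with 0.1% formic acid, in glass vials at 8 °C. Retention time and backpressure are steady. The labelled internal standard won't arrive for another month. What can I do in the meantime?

That pattern strongly suggests adsorption to the glass. The surface has limited binding capacity, so it takes a large share of your lowest standard and barely dents the highest.

Switch to low-binding polypropylene vials and add acetonitrile to the diluent, starting at 10 to 20% with the same 0.1% formic acid. Check peak shape, and reduce the injection volume or organic content if it broadens. Use low-binding tubes and the same diluent for the dilution series too. If losses persist, add a carrier such as BSA digest at about 10 µg/mL. Calibrators in extracted urine from a gluten-free donor may achieve the same thing, and you'll want matrix matching anyway.

Tonight, compare the low standard in glass and polypropylene, each with and without acetonitrile, at zero, four and about twenty hours. You can also bring a depleted vial to 25% acetonitrile, vortex and reinject. Recovered signal, allowing for dilution, confirms adsorption. If a freshly made low standard also reads low in the morning, look at instrument drift instead.

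Until the internal standard arrives, make low standards fresh, keep batches within the stability window you've shown, and inject a low QC every ten samples or so. When it comes, add it at the start of sample preparation so that it tracks the losses.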